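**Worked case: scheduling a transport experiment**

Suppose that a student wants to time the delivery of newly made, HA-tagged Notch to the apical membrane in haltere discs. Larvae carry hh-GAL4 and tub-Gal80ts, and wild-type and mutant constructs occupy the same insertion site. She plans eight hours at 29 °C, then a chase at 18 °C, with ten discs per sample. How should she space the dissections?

Position effects need not trouble her, since the constructs share a site.

The schedule, however, assumes that little is made until expression is nearly strong. Where cells switch on unevenly, the earliest ones start their journey long before the tissue looks ready, and the supposed starting sample already contains old protein.

Here her eight-hour pulse could outlast the trip she wants to time. Notch might be apical at chase zero, and no spacing of later samples would recover its arrival.

In wing discs, just two hours of release yields detectable Notch in isolated cells, probably because cells escape Gal80ts at different times. The protein is then still in perinuclear endoplasmic reticulum (ER), which makes a usable start for a single-cell chase.

She should pilot that pulse in halteres, taking full-height stacks with Calnexin as the ER marker, shortening it if cells merge and lengthening it if none appear. She can then fix after 0, 1, 2 and 4 hours at 18 °C. These are the wing's times for ER, Golgi, apical membrane and endosomes, and each needs confirming with markers in her tissue.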